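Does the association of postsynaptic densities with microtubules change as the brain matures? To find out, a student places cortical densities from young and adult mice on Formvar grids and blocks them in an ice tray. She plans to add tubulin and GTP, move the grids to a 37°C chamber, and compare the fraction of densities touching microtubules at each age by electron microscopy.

Film blocked only in the cold can retain microtubules once warmed, creating accidental contacts at both ages. Before adding tubulin, she should therefore block again for 15 minutes at 37°C, using 10% goat serum with protease inhibitors at 1:100, and rinse briefly. Merely warming the grids in buffer would supply nothing to cover any newly exposed sites. Because the evidence is mostly qualitative, she should confirm that sample-free grids treated this way stay nearly bare while unblocked ones collect microtubules. Only then should she compare ages.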